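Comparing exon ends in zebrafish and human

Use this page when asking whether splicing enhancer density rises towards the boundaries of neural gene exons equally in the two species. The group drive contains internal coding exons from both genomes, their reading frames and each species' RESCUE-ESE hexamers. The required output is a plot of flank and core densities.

1. Check each list's base composition first. Most zebrafish hexamers are C-rich and A-poor, unlike many confirmed enhancers.

2. Fit amino acid frequency against boundary distance in both species. These slopes need no motifs and should agree closely.

3. Rank-correlate the slopes with each amino acid's overrepresentation in each list. A positive value, expected for zebrafish, warns that scanning will probably understate or reverse enrichment.

4. If a list fails, retest the shared and human sets and apply each that passes to both species. Distrust list-dependent differences, because they may reflect prediction alone.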